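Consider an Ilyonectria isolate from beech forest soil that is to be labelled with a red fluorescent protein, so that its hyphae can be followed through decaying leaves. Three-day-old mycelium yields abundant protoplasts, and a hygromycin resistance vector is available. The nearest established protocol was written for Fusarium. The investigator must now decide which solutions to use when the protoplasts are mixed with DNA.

Begin with 200 g/L mannitol in 50 mM Tris-HCl (pH 8.0) and 50 mM CaCl₂, and prepare 40% PEG4000 in that same buffer. Warm the nearly saturated mannitol to dissolve it. The trouble is worthwhile, because the customary sorbitol can leave Ilyonectria with few transformants or none. So can sucrose, even where it supports better regeneration. The mechanism is unknown and the evidence is narrow, so verify the choice by counting transformants from each of the three sugars at 20%, 40% and 60% PEG, with all other conditions fixed.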